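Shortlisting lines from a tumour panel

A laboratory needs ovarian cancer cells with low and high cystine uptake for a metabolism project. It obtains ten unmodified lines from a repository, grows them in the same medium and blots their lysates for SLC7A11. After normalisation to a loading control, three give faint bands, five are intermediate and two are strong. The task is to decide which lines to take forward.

Band intensity can overstate transport when SLC7A11 has been added from a construct, probably because the extra protein must compete for SLC3A2 to reach the membrane. Such cells have to be matched to natural lines by measured uptake.

These ten lines, however, are unmodified, and endogenous SLC7A11 abundance broadly tracks cystine uptake. The ordinary reading therefore applies. Using an unsaturated exposure, rank the normalised signals and take the faintest and strongest lines forward as the low and high candidates. Treat near neighbours as ties, because the blot provides only a broad ranking.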